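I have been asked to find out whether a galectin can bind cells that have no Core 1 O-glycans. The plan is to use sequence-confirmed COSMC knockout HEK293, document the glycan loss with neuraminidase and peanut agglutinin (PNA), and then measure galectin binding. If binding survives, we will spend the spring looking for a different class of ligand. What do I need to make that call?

The edit removes a chaperone but leaves the synthase gene intact. In HEK293, the supposed pseudogene COSMC2 partly covers for COSMC and keeps PNA staining weakly positive. That probably means some Core 1 survives, and my galectin could bind it. Calling the stain background could send us hunting for a ligand that does not exist.

I will knock out COSMC2 too, which eliminates that staining, using guides and primers that discriminate between the homologs. I will recommend the ligand search only if galectin binding persists in the verified double knockout.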